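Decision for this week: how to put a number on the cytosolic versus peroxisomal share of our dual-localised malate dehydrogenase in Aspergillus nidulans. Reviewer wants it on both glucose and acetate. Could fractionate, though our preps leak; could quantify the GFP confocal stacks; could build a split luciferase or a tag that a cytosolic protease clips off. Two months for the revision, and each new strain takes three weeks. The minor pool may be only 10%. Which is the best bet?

I'd quantify the confocal stacks, calibrated with control strains. It measures intact cells on both carbon sources and needs at most one round of strain building. The difficulty is that 10% spread through the cytosol is very dim, so the background controls decide whether it works.

- Start any missing strains this week, in parallel. You need your fusion with a red peroxisomal marker, the marker alone for autofluorescence, and GFP-PTS1 with the marker to show how much fully imported protein appears cytosolic through blur.
- Check that the fusion is expressed from its native promoter and preserves targeting. GFP placed after a PTS1 blocks import, and a tag can miss an isoform made by readthrough or an alternative start.
- Image live young hyphae with identical settings and no saturated peroxisomes. Retake the stacks if the existing ones are clipped, and measure autofluorescence on each carbon source.
- Segment peroxisomes in 3D from the red channel, dilate the masks slightly, and sum background-corrected GFP inside and outside them. Subtract the cytosolic contribution within the masks, since acetate increases peroxisome number.
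- Measure 20 to 30 hyphae from each of three independent cultures per condition, and report the share with an interval based on cultures.

Pilot it now against an untagged strain. If the minor pool is peroxisomal, bright puncta should make it fairly easy. If it is cytosolic and cannot be distinguished from the GFP-PTS1 control, report an upper bound. Repeatedly bleaching a peroxisome-free region is a useful check, because real cytosolic GFP drains from the neighbouring cytoplasm too.

Use fractionation only as support, with a matrix marker to estimate breakage, because leakage could easily exceed 10%. The protease tag is a fallback for a cytosolic pool too dim to image, so start it immediately if the pilot looks marginal, with fully cytosolic and fully imported controls. The protease may ride into peroxisomes on its substrate and cut there, so treat the clipped fraction as an upper bound on the cytosolic share unless the imported control stays uncut. I'd skip split luciferase, which detects small pools well but is hard to convert into a percentage.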